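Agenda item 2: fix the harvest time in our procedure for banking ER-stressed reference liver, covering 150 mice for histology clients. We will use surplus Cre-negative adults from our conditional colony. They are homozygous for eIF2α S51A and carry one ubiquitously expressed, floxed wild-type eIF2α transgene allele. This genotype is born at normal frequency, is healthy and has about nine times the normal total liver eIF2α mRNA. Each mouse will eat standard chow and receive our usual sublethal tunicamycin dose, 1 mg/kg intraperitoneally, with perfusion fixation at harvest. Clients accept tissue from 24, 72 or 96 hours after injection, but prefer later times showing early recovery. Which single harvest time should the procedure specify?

I call 1 mg/kg sublethal because of how ordinary mice handle it. Their livers are stressed and fatty at about a day, then begin recovering over the next few days. That course depends on PERK phosphorylating enough eIF2α to restrain translation and start adaptation, in every organ the drug injures. A late harvest assumes these mice have the same reserve.

Being Cre-negative makes them sound like wild types, but both endogenous alleles encode protein that cannot be phosphorylated at serine 51. All their regulation comes from one transgene. Normal birth frequency and good health tell me it suffices for development and life on chow, which says little about an acute systemic challenge.

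Does ninefold mRNA reassure me? If protein follows message, most liver eIF2α is wild type, and phosphorylating only part of the pool can inhibit eIF2B. That argues for rescue. But message does not tell me what is assembled into eIF2 complexes. Excess free subunit could compete for the kinase, while mutant complexes remain unresponsive. Nor does a liver measurement establish rescue in kidney, pancreas or gut, since even ubiquitous transgenes express unevenly. Cells with little transgene would be left largely unprotected, and the whole mouse has to survive for me to perfuse its liver.

If adaptation is inadequate, I would expect deterioration over the second and third days, just when normal mice start improving. Choosing 72 over 96 hours would therefore buy little protection, and survivors could give a selected, unrepresentative picture of recovery. At 24 hours, stress histology should be well developed and the animals most likely still fit for perfusion. Clients accept that tissue, so their preference is a small gain against risking 150 mice.

I would specify 24 hours and describe the tissue as acute ER stress in this genotype. The usual dose risks causing severe illness or death before 72 hours in these mice. That sensitivity is unproven, but I am fairly confident that 24 hours is the sound choice.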